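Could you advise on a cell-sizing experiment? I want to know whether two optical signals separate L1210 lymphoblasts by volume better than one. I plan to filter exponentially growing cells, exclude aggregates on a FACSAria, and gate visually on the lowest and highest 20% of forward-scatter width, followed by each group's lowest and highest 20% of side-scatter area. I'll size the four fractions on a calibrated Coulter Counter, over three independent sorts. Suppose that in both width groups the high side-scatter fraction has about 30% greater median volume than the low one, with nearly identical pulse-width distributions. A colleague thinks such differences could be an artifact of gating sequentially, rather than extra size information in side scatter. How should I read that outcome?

Read it as evidence that side-scatter area carries volume information beyond that in forward-scatter width, so the two signals together separate your cells better than width alone.

Your colleague has a real mechanism in mind. A 20% gate still contains a range of widths, and if side scatter merely tracked width, the second gate would split each group into its narrower and wider cells. Their volumes would then differ without side scatter contributing anything new. For that to explain your result, however, the high side-scatter fraction would have to be shifted towards greater pulse widths. A 30% volume difference corresponds to about 9% in diameter, and the width shift would need to account for all of it. Your fractions have nearly identical width distributions, in both groups, so that explanation fails.

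The order of the gates cannot create a difference by itself either. Sequential gates simply select cells that meet both conditions. If side scatter were unrelated to volume among cells of a given width, its high and low tails would have the same median volume. Drawing the gates by eye affects how strongly you enrich, but the Coulter Counter measures volume electrically, independently of the optical signals and their noise. Excluding aggregates also removes the obvious way for high side scatter to select doublets.

The result makes physical sense. Pulse width is an imperfect measure of diameter, so cells with the same recorded width still vary in volume. Side scatter reflects the amount of scattering material in a cell, which tends to increase with size, and so resolves some of that remaining variation.

Report the high-to-low volume ratio within each width group for each of the three sorts, alongside the overlaid width histograms. For the widest size separation, collect the low-width, low-side-scatter cells as your small fraction and the high-width, high-side-scatter cells as your large one.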